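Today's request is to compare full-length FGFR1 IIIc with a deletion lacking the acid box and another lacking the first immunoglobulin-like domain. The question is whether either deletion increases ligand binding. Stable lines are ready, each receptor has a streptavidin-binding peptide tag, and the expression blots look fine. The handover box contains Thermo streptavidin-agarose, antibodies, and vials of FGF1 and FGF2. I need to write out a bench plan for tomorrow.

I am going to leave the FGF1 in the box. Its broad receptor recognition and lower basicity are tempting, but it can bind strongly to this very resin. That would add a shared background to all three lanes and shrink any real fold increase toward one. FGF2 is where I should start, more basic though it is.

1. I will lyse roughly two million cells per sample in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 plus protease inhibitors, sonicate briefly and spin out the debris.
2. I will mix the supernatants with equilibrated resin for an hour at 4°C, then rinse with lysis buffer followed by PBS.
3. I will set out an extra tube holding the same volume of resin without receptor.
4. I will give every tube 5 µg FGF2 and another hour at 4°C. There is no need to add heparin.
5. I will remove free ligand using lysis buffer with the Nonidet P-40 raised to 0.3%, and finish with PBS.
6. I will elute in Laemmli buffer and detect FGF2 and FGFR1 by blotting.

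Tomorrow's run should include just full-length receptor and the receptor-free tube. The evidence behind this recipe is narrow, and the reason FGF1 sticks is unknown, so I want to see a wide gap between those two lanes myself. If the gap is small, I will adjust resin volume and wash number, since subtracting a dominant background leaves mostly noise.

For the real comparison, my measure is (FGF2 with receptor − FGF2 without receptor) / FGFR1 captured. The receptor antibody must recognize a region that both deletions retain.

I also need a dilution series. In 500 µL, my starting dose is around 600 nM, and if full-length receptor is already saturated, a tighter-binding deletion will look no better.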